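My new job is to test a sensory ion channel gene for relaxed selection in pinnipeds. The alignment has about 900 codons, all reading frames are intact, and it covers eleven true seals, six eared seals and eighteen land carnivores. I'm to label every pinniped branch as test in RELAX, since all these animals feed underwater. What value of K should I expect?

I'm tempted to say below 1, but I'd be predicting a single score for several things that needn't change together. Whatever fails to respond can swamp whatever does. A resistance gene can spare an infected plant most of its yellowing, for instance, yet earn a poor overall severity score because the leaves still curl.

My two families are like those symptoms. If just one has lost constraint, the other will pull K toward 1 or beyond, and I could wrongly write off relaxation. Intact reading frames don't reassure me, since relaxation can precede loss.

So habitat gives me no safe prediction. Even a significant K above 1 can conceal a significantly relaxed family, though how often is unknown. I'll treat the pooled value as provisional and run each family with its internal branches, naming the land carnivores as reference and leaving the other family unlabelled. After correcting for multiple tests, I'll quote a pinniped-wide K only if the directions agree.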